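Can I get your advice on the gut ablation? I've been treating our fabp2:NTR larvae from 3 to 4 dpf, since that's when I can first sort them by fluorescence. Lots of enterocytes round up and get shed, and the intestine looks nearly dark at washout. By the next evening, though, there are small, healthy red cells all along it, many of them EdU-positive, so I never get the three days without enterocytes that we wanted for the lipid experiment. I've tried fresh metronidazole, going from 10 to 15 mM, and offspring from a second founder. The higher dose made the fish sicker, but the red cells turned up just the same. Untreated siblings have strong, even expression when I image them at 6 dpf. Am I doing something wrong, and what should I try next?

The shedding and dark gut suggest the ablation works, but you're probably treating too early. fabp2 drives NTR in differentiating and mature enterocytes, and at 3 to 4 dpf the gut is full of immature, rapidly dividing cells that don't express it yet. They turn red after the drug has gone, which is why a stronger pulse doesn't help.

I'd sort as usual but treat once that growth slows. Label untreated siblings with EdU at successive ages from 3 to 9 dpf to find the drop, then compare 24 hours at 10 mM before and after it. Look for red, EdU-positive cells over the next three days, since darkness at washout won't reveal escapers. The gut renews throughout life, so waiting may only lengthen the gap.

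If cells still return, keep prodrug present to kill them as they switch on NTR. Compare washout with maintenance at 2.5 or 5 mM for three days, using about 20 larvae per group. Change the solution daily and protect it from light. Include drug-treated nontransgenic siblings, since metronidazole also affects gut bacteria and could alter lipid uptake itself. If maintenance is too toxic or too weak, try ronidazole at around 1 to 2 mM. An NTR 2.0 line takes longer to set up, but suits sustained ablation because it works with about 1 mM metronidazole or less.

Check survival and red cells daily, and confirm loss with a brush border stain such as phalloidin, since a dark gut could still contain dim survivors. If larger, mature cells persist, killing is also incomplete, and I'd extend the initial treatment to 36 hours. Avoid blocking proliferation, which would affect the whole larva.

Even so, three days without enterocytes may be unachievable in a healthy fish, because losing the barrier brings inflammation and sickness that will confound your lipid measurements. Larvae also rely on yolk until about 5 dpf. If your question concerns dietary uptake, I'd treat at 5 dpf or later and give a BODIPY fatty acid meal in the first few hours after washout, with fluorescent beads to confirm feeding. If you need the full three days, blocking lipid export with the MTP inhibitor lomitapide is a reasonable fallback, though it also affects the liver and yolk.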